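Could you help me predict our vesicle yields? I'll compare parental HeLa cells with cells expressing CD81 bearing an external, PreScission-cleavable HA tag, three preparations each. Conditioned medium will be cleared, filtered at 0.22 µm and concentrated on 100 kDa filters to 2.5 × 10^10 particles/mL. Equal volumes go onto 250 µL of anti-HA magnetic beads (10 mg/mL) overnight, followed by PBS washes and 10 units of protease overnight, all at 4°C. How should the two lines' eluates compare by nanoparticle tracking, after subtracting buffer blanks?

If this experiment failed with clean blanks and a clean parental control, the likeliest hidden step would be release. A vesicle held by several tags stays bound until every tether is cut, so both eluates could look empty despite good capture. However, at a rough 10 to 100 tags per vesicle, each millilitre of input contains at most a few picomoles of tag. Ten units of PreScission can cleave nanomoles of substrate overnight in the cold. Poorly accessible sites may reduce recovery, but are unlikely to abolish it.

Capture could also be limiting without the controls showing it. Yet 2.5 mg of micron-scale beads offers roughly tens of square centimetres of surface, while each millilitre of vesicles would cover only a few. The tag faces outward and binding runs overnight, so substantial capture is likely at millilitre-scale inputs.

Finally, tracking counts bead debris and protease aggregates, which plain buffer blanks would miss. These should contribute similarly to both lines, and the parental eluate would reveal them. Even an illustrative 10% recovery gives 2.5 × 10^9 vesicles per millilitre of input, so washed beads and enzyme would need to contribute billions of particles to obscure the difference. That is unlikely.

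The tagged line should give clearly more particles in all three preparations, probably severalfold or more, with typical small-vesicle sizes of roughly 100 to 150 nm. Parental eluates should be low, though not necessarily zero after subtraction. Tagged recovery will be below the input because not every counted particle carries tagged CD81 and some will remain on the beads.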